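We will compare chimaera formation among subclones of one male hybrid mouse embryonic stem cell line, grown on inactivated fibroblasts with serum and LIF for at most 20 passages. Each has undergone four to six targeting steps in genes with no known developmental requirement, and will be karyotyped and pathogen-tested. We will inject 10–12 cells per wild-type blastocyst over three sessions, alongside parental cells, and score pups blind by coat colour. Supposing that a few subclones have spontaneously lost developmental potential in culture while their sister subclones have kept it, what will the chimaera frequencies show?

For each subclone, we will calculate the fraction of live pups that are chimaeric and estimate the ES cell share of each coat, comparing both with parental cells injected in the same sessions. We will also record pups born per embryo transferred, since abnormal cells can kill the embryos they colonise. A shortfall will count when it recurs across all three sessions while the parental cells perform well.

Could a subclone fail because of the mutations we introduced, leaving us wrongly blaming culture? The mutations would have to stop the cells surviving or contributing widely within an embryo. None of the targeted genes has a known developmental requirement, and this assay is forgiving, because wild-type host cells support the embryo. Even cells lacking genes essential to a particular organ often contribute well to the coat. Moreover, a harmful engineered genotype would depress every subclone carrying it, so it would not explain one failing while sisters with the same modifications succeed. The targeted mutations are therefore an unlikely explanation.

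Changes acquired in culture do produce differences between sisters. Each targeting step passes the population through a single cell, so any chromosomal, sequence or stable epigenetic defect in that founder is inherited by the whole subclone. All 10–12 injected cells will then share it. Karyotyping and pathogen testing may identify the cause in some cases, although a subclone can lose potential while retaining normal chromosomes and an undifferentiated appearance.

The frequencies should therefore split by subclone. Most will give chimaeras at roughly the parental rate, allowing for sampling variation, and many of those pups will have substantial ES-derived coat colour. The few subclones that have lost potential will repeatedly give no chimaeras, or only occasional weak ones, while their sisters succeed in the same sessions.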